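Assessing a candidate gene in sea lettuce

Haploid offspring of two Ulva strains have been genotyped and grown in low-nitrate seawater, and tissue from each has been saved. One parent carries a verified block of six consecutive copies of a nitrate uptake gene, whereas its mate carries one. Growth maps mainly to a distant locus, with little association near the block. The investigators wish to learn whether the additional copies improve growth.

The predictor to test is each offspring's own copy number. A tandem block may lengthen or shorten in a single cross, so markers can identify its parental source yet miss its effect. How commonly this happens is poorly known, so assay every saved sample by quantitative PCR against a single-copy reference. Coding the distant locus as 0 or 1, fit growth = a + b × copies + c × genotype + d × copies × genotype. The dosage slopes in the two backgrounds are b and b + d. Either may matter alone, so dismiss neither unless its confidence interval excludes a meaningful effect.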